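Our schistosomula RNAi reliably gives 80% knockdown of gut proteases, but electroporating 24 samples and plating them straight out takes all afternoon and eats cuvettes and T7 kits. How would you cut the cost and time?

I'd drop the electroporation and soak them. Plating straight out carries the dsRNA into the culture, so you're already soaking, and that probably does most of the work. Newly transformed larvae seem to swallow long dsRNA almost at once, and the pulse adds little for gut proteases. Add dsRNA at about 30 µg/ml to freshly transformed larvae in your usual medium, leave it on, and harvest at day 6 or 7. Setting up 24 samples then takes about half an hour and no cuvettes.

Soaking only saves RNA if the volume stays small. Around 200 to 300 larvae in 200 µl in a 96-well plate needs 6 µg per well, and you can pool wells for enzyme assays. Fill the outer wells with sterile water to limit evaporation, and replace the dsRNA if you change the medium.

The pulse may matter more in some labs, so before switching, run one familiar target at 10, 30 and 60 µg/ml beside your electroporation, with an irrelevant dsRNA at the top dose. Compare transcript, protease activity and survival, then take the lowest dose that matches. Include an earlier harvest if your assay depends on it. If knockdown falls short, try a serum-free soak overnight before adding serum.

For the T7 bill, buy polymerase and NTPs separately, or purify the enzyme if a neighbouring lab has the construct. Use a PCR template with promoters on both ends, transcribe for four hours to overnight with pyrophosphatase, treat with DNase and precipitate with lithium chloride instead of using columns. Wash the pellet well, check it on a gel and freeze single-use aliquots. Start with the control dsRNA, since you probably use most of that. Expression in HT115 bacteria is cheaper at very large scale, but the cleanup rarely pays otherwise.

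Electroporation is still worth testing for siRNA, older worms or targets that soak poorly. For those, pulse one larger batch per dsRNA and split it into wells without washing, counting these as technical replicates. Cuvettes can be reused several times if you rinse them promptly with water and 70% ethanol, dry them in the hood and keep each to one dsRNA.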